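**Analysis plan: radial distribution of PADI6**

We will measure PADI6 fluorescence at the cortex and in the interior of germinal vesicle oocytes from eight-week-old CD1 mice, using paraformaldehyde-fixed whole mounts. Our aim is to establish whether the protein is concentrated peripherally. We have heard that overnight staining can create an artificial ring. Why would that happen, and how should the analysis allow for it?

These images arise from antibody binding to whatever protein is retained and reachable at staining, so they reflect handling as well as biology. Overnight primary incubation yields mainly cortical PADI6 signal, whereas a prompt one-hour incubation labels the whole cytoplasm. An overnight wait in buffer beforehand can also yield the ring, and time matters more than temperature.

The likely cause is outward movement of incompletely fixed protein. Interior protein could instead be leaching out or becoming inaccessible, so our analysis assumes no particular mechanism. Since laboratories report differing results, it includes a check of our own.

1. We will fix fresh oocytes in 4% paraformaldehyde for 30 minutes, wash, and permeabilize in 0.5% Triton X-100 for 30 minutes. Three five-minute washes in PBS with 1% BSA and 0.5% normal goat serum will follow.
2. We will divide the batch in three. The main group will immediately receive primary antibody for one hour at room temperature. The second will receive that treatment after a night in buffer, and the third will stay in primary overnight.
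3. Each group will then be washed, given secondary antibody for one hour at room temperature, washed again, and mounted.
4. We will image equatorial planes at identical settings. For each oocyte, we will subtract background and divide mean cortical intensity by mean interior intensity, excluding the nucleus.
5. We will compare groups without pooling them. A ring restricted to the overnight groups will count as an artifact, and no ring in any group will mean that either schedule works here.
6. A ring in the main group will send us to paraffin sections or cryosections, which expose the interior directly, although their different processing could also influence the pattern.

Our reported ratio will come from the promptly stained group, and we will claim peripheral concentration only with support from sections.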